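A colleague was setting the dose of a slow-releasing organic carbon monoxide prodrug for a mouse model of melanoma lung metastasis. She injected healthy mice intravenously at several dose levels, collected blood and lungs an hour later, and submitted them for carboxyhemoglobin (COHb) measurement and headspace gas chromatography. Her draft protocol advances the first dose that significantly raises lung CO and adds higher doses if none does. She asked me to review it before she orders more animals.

The advancement rule should change, because it could discard a working dose and drive needless escalation. Chromatography counts the lung's own CO, roughly 8–9 pmol/mg, along with the drug's. Ordinary scatter of 1–2 pmol/mg can conceal a brief addition that is enough to slow metastasis.

Her healthy mice are useful for checking tolerability and COHb, although COHb predicts efficacy poorly. The choice of dose needs a two- to four-week melanoma pilot, starting with about six mice per group and pairing each dose with its matched CO-depleted product.

She should image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. A negative d means slower growth than under the depleted product. Her protocol should commit to the lowest tolerated dose with a worthwhile effect and a 95% confidence interval for d entirely below zero, checked by histology.

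Evidence on tissue CO is thin, so she can keep recording it to learn whether it tracks response in her model. Until it does, it should remain descriptive.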